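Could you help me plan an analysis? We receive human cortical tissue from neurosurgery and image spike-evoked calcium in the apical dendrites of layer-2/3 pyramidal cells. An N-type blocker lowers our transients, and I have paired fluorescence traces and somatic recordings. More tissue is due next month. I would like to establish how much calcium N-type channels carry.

First, image voltage at your calcium site before and after identical drug delivery. Read 1 − drug/control as a share only if block is selective and spike height and width hold steady. In proximal mouse layer-5 dendrites, T-type blockers can shrink the spike, while N-type block widens it by removing BK activation.

If yours widens early, apply 1 μM iberiotoxin first and calculate 1 − (signal with both)/(signal with iberiotoxin), which describes the broadened spike. If it shrinks, leave the share unresolved. Human evidence is thin and results across labs are mixed, so check for either direction.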